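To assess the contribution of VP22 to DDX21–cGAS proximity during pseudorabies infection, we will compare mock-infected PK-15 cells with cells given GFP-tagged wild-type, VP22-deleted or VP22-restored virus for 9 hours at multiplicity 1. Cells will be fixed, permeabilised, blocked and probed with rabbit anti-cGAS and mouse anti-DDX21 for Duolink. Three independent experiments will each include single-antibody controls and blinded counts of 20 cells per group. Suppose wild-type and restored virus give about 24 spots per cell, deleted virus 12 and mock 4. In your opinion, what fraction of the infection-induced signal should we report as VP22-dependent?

A Duolink spot forms when two antibody-linked probes lie within roughly 40 nm, allowing ligation and amplification. It therefore reports proximity of bound antibodies, and the question is whether infection could produce that without bringing DDX21 and cGAS together.

One candidate is the alphaherpesvirus gE–gI complex, which can bind IgG Fc regions. This binding is species-selective, however, and pseudorabies activity towards pig IgG does not imply strong capture of both rabbit and mouse antibodies. To explain the VP22 effect, it would have to generate about 12 extra spots specifically when VP22 is present, although all three viruses encode gE–gI. Substantial capture of the detection probes would also show in infected single-antibody controls. If those are near blank, this is an unlikely explanation, and substituting non-immune IgG for each primary would test the remaining possibility. GFP should not imitate discrete spots in a separate detection channel.

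Unequal infection is the other consideration. At multiplicity 1, only about 63% of cells are initially infected, so a mutant infecting half as many cells could mimic the result. VP22 is largely dispensable for pseudorabies growth in culture, though, making so large a deficit unlikely at matched input, and GFP allows infected cells to be compared directly. If VP22 contributed nothing, comparably infected cells should give about 24 spots with all three viruses. The fall to 12 and recovery on restoration argue for a real contribution and against an unrelated mutation.

Infection adds 24 − 4 = 20 spots per cell, of which 24 − 12 = 12 are lost without VP22. The figure to report is therefore about 60% of the infection-induced proximity signal, with 40% persisting without VP22, calculated within each experiment to show its spread. This describes dependence at 9 hours, which could act through protein localisation or abundance and need not mean that VP22 bridges the two proteins.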